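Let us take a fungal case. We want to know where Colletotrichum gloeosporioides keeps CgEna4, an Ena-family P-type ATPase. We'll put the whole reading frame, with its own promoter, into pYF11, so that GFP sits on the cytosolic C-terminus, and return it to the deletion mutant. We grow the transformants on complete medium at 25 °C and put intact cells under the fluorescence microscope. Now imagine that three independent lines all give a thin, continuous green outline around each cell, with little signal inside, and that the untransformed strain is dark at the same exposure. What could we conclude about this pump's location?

The wall and plasma membrane lie too close together for our microscope to separate, so we might ask whether the outline belongs to the wall. Wall autofluorescence, however, would also appear in the untransformed strain, which is dark. Could the GFP itself be there? It sits on the cytosolic end of a pump with about ten membrane-spanning helices, and even if clipped off, it would light up the cytoplasm. We therefore have no plausible route to a fluorescent wall. With three independent lines agreeing, the native promoter driving expression and little signal inside, we can conclude that CgEna4 resides mainly in the plasma membrane under these growth conditions.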